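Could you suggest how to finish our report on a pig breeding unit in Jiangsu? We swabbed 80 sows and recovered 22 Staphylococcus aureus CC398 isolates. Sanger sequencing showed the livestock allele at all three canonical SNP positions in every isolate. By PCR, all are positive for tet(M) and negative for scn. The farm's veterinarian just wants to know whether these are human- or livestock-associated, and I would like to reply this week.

You can report all 22 as classic livestock-associated CC398.

Chinese isolates need more work when the SNPs come back as human. That result cannot distinguish human-associated strains from China's separate animal-adapted clade, and resolving it takes a genome tree containing regional animal isolates. Yours carry the livestock allele at all three positions, which positively identifies the lineage the assay was designed to recognise. That lineage does occur in China, and the presence of tet(M) and absence of scn both fit it.

Finish in the usual way. Confirm that the traces are clean at each position and that the reference strains and blanks gave the expected results. Tabulate the three alleles and both gene results for each isolate, adding methicillin susceptibility if you have it. Then give the veterinarian the assignment, stating that it covers the isolates from this sampling and does not show how they entered the herd.

You do not need genome sequencing to answer the question, so the report can go out this week.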